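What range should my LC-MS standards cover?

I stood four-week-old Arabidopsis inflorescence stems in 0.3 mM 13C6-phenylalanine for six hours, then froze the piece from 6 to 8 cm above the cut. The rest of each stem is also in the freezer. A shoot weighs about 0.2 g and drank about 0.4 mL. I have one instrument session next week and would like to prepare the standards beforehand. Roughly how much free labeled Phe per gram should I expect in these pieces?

Your pieces sit 6 cm above the cut, so their label first had to pass through the lignifying base. That tissue appears to capture Phe from the xylem and consume it. Above the first 2 cm, expect free label to be roughly 20–30 times lower than in the base, which at your dose means a few nmol/g fresh weight.

The tempting calculation is 0.4 mL × 300 nmol/mL ÷ 0.2 g = 600 nmol/g. That is only a ceiling on the shoot average, and it can overshoot your pieces a hundredfold. Subtracting a normal lignification rate won't rescue it, because the remainder isn't spread evenly and feeding itself seems to speed consumption.

Center the labeled standards near 4 nmol/g and span about 0.2–100. Multiply by tissue mass and divide by extract volume to get vial concentrations. Cover tens of nmol/g for unlabeled Phe, which stays fairly uniform along the stem even when the label doesn't.

This estimate rests on few feeding conditions, so inject one basal and one upper extract first and adjust the range.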